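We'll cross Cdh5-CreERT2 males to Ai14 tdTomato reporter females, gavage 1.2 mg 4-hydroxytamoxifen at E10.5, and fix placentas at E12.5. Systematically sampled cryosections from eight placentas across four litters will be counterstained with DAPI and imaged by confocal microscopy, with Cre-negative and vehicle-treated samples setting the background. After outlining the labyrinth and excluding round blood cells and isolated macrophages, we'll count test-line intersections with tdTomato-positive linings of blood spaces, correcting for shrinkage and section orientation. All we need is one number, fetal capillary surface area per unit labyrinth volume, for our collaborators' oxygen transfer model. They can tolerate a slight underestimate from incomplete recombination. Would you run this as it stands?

The stereology suits the quantity wanted. Sampling is systematic, shrinkage and orientation are addressed, and eight placentas from four litters are reasonable for one model parameter. Two days should allow ample reporter accumulation, and slight under-recombination is acceptable. Labelled blood cells and macrophages are excluded, while paternal transmission of Cre keeps maternal endothelium dark.

What remains is whether every red lining belongs to a fetal capillary. Cdh5 drivers identify vessels in most organs because the only cells lining blood spaces there are endothelial. The labyrinth, however, has a second circulation, in which maternal blood runs through channels lined by trophoblast. That trophoblast derives from the conceptus, so it carries both Cre and the reporter. Trophoblast in contact with maternal blood can also adopt endothelial features, including VE-cadherin expression. How much this transgene recombines in the sinusoidal lining after an E10.5 dose is unmeasured here, but the cross does nothing to prevent it, and in a syncytium a few recombined nuclei could label a broad surface.

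The controls would not reveal this, since such labelling would depend on both Cre and tamoxifen. Nor would the shape exclusions, since thin trophoblast around a blood space meets the counting rule. Maternal and fetal surfaces are of comparable extent, so labelling even a quarter of the maternal side would inflate the estimate by roughly a quarter. The collaborators' tolerance for a slight underestimate does not cover that error.

I would therefore change the scoring before running this. Keep the cross, dosing and sampling, but co-stain the sections for MCT1, which marks the maternal-facing syncytial layer and so distinguishes the two sets of spaces. Count a tdTomato-positive intersection only where it borders a lumen on the fetal side of that layer.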